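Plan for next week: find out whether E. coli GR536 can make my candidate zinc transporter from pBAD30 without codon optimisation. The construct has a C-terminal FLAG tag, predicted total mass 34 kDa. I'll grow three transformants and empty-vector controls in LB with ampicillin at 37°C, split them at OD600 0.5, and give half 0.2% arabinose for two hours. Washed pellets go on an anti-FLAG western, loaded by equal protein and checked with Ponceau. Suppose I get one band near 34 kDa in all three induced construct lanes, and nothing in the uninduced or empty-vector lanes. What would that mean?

I only need to know whether this strain can make the protein from the native coding sequence, so the first issue is whether the band could be anything else. A host protein recognised by anti-FLAG should appear in the empty-vector lanes too, and because those cultures are also split, I have covered one that arabinose switches on. Ponceau would expose underloaded controls, and three transformants agreeing makes an odd clone implausible.

Could troublesome codons be giving me an incomplete product? The tag is at the C terminus, so a ribosome has to reach the end in frame before I see anything. Stalled fragments would be invisible, which means I can't say what share of attempts succeed, but they wouldn't undo the evidence that some do. A start well inside the gene would keep the tag but give a noticeably smaller band. Membrane proteins often run somewhat off their predicted mass because they bind SDS unusually, so near 34 kDa is as close a match as I should expect.

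Band strength tells me less. A sensitive antibody can make a little protein look plentiful, and washed whole-cell pellets contain aggregates as well as properly inserted transporter. That would matter if I were claiming a yield or zinc transport, but neither is next week's question. I also wondered about GR536 itself, since its metal uptake defects could slow growth and any arabinose consumption could weaken induction. Those might help explain a blank blot, although they are unlikely to bite over two hours in LB, and they can't create a construct-specific band. Empty uninduced lanes simply fit a tight promoter on a modest-copy plasmid.

I would take the result at face value, with high confidence: GR536 makes essentially full-length, tagged protein from pBAD30 on induction, without codon optimisation. I'll run the blot as planned and, if it looks like that, keep the existing sequence for the functional work.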